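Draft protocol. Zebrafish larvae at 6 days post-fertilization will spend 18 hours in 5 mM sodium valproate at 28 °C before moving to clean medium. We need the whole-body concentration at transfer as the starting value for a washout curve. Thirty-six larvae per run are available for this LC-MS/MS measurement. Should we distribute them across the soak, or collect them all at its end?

Comments. One terminal sample misleads when it stands in for an earlier peak that has since cleared. Valproate can behave that way in a constant bath, reaching about 2.5% of the outside level at one hour and losing two-thirds or so overnight. Evidence from different laboratories is mixed, so claims about peak exposure need checking.

Here, however, the quantity wanted is what remains at transfer. An earlier peak of any height would leave that measurement valid, so collect everything at the end.

1. Take six pools of six at 18 hours, on each of three days.
2. Wash for 15 seconds in 1% bovine serum albumin, with the routine carryover control.
3. Calibrate in larval matrix for 0.1–10% of the bath, and use the mean as time zero.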